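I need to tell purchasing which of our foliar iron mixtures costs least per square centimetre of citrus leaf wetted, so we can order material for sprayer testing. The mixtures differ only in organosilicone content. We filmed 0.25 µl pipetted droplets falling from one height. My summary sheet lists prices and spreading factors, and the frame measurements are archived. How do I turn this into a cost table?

A quick conversion using nominal droplet size could make your best spreader look too expensive. Surfactant-rich droplets can carry bubbles that enlarge their imaged diameter and depress the spreading factor, β. Retrieve each droplet's own imaged diameter D₀ and calculate its roughly circular footprint as A = π(βD₀)²/4. Divide the price of 0.25 µl by mean settled A in square centimetres. For any normalising, use the volume-derived diameter, (6V/π)^(1/3) = 0.782 mm. Evidence for bubbles is limited to pipetted drops, so inspect your frames and recheck the order with the sprayer.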